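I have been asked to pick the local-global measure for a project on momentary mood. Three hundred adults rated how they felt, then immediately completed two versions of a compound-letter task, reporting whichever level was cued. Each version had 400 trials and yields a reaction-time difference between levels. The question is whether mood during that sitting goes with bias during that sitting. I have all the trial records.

Directed-task bias holds together within a sitting but drifts between days, retesting around 0.3-0.4. When the target is a trait, split-halves can therefore wrongly favor it over undirected matching, which may retest near 0.7 despite weak, uncertain split-halves from few trials.

My target, though, is bias at that moment, so drift costs me nothing, and trials are plentiful. Ordinary internal consistency is the right guide. I will correlate odd-trial and even-trial scores to get h, calculate 2h/(1+h) for each version, and take the more reliable one.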